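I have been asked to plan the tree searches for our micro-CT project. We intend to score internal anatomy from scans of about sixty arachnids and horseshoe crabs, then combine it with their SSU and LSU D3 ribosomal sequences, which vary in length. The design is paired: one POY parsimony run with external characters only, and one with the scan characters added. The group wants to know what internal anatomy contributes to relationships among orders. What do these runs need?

The pairing assumes that the molecular evidence stays constant. With raw sequences under direct optimization, I can't assume that. A different morphological matrix can produce a different implied alignment and erase a clade of whole orders, probably because nucleotides get rearranged to suit the anatomy. I could end up crediting the scans with a change that also involves different molecular homologies.

So my main job is to pin down the sites that secondary structure can align. I'll match sequences to structural templates within each order, then across orders. Unclear stretches go through Mfold, with RNAalifold for consensus structures and compensatory substitutions to confirm stems. Confident regions enter as prealigned, at equal costs, with gaps as a fifth state. Only the ambiguous regions stay unaligned, one fragment apiece, with variable stem tips joined to their loops.

The remaining choices are serviceable, without being proven best. I'll put non-homologous helices in different fragments, score a helix's presence as one character, and drop the nucleotides of novel helices. Morphology gets weight one at equal costs. Other cost schemes will apply only to ambiguous fragments, with morphology weighted by molecular tree length under that scheme divided by molecular length under equal costs. I'll pick the scheme with the smallest (combined length − sum of separate partition lengths) / combined length, and calculate Bremer support.

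I also need molecules alone and each matrix alone, to see what combining them loses. With this whole setup, ordinal relationships should hold steadier across matrices at equal costs, and molecular searches should be around nine times faster. Steadier doesn't mean truer, though. Costs still matter, and any structural mistake of mine is locked in.

A slightly shorter unconstrained tree won't sway me, since extra alignment freedom lowers cost anyway. I'll present the two constrained combined trees and mark the clades that differ between them as unsettled.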